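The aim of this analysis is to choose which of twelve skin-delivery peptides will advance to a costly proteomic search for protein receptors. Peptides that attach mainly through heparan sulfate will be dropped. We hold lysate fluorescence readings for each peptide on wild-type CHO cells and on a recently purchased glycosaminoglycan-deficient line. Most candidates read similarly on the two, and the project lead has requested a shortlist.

Selection will wait until the deficient line is verified. Even new stocks can become dominated by heparan sulfate-positive cells within weeks, which would advance the very peptides we intend to drop. Lysates conceal such mixtures, and staining now cannot certify earlier passages. We will therefore rerun binding alongside 10E4 flow staining of live cells from both lines, using secondary-only controls. A mixed culture will be cloned by limiting dilution, and candidates retested on negative and positive siblings. Only peptides retaining most of their above-background binding on uniformly negative cells will advance.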